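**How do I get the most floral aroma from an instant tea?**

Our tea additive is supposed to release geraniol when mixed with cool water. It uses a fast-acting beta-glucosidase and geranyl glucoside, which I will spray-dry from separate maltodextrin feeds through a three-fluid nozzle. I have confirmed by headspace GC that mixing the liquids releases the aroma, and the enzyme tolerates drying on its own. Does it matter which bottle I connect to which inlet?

**Accepted answer:** It probably does. Connect the glucoside to the inner inlet and the enzyme to the outer. Your enzyme already tolerates drying, so concentrate on preventing early reaction. Tucking it into the core keeps it wet longest, while the small glucoside probably diffuses in and releases aroma that escapes in the dryer. On the outside, the enzyme is immobilized sooner. This guidance rests on garlic alliinase, where the wrong order wastes over a fifth of the yield, so confirm it by drying a batch each way and comparing headspace geraniol after rehydration.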